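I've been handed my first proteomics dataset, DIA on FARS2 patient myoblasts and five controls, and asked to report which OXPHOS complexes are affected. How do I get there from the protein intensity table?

Compare each complex's subunits as a group.

1. Remove contaminants, log2 transform, and check normalisation and sample clustering.
2. Keep proteins with at least two peptides, measured in the patient and three or more controls. Don't impute, but list those missing only in the patient.
3. Assign structural subunits using MitoCarta3.0, excluding assembly factors.
4. Subtract the control mean from each patient value, then subtract the median difference for non-OXPHOS mitochondrial proteins to correct for mitochondrial content.
5. Plot subunits by complex, reporting the median percentage of control and subunit count.
6. Compare each control with the other four to gauge normal variation, and flag complexes falling clearly below it.

With FARS2, complexes I and IV are likeliest to fall. Complex II is entirely nuclear-encoded, making it your internal check.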